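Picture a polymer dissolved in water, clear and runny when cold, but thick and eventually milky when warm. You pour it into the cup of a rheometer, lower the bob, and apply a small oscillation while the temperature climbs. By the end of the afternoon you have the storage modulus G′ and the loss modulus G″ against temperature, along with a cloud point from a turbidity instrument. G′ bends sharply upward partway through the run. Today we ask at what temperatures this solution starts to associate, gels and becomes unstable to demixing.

You will want to read off that bend and subtract a little for sample lag. But the sensor lags too. On a steady ramp, reading minus sample temperature is roughly heating rate × (sample lag time − sensor lag time). A sensor half a minute behind the liquid reads 1 °C low at 2 °C/min, and your subtraction would make matters worse. Nor can you borrow the trend from turbidity, which may run the opposite way.

So the first step matters most. Run several rates from about 0.2 to 2 °C/min, plot onset against rate, and accept only the slow plateau where the onset stops moving. Low readings on fast ramps rest on thin evidence, results differ among laboratories, and the trailing sensor is an untested explanation. Find your own sign and size, and check them with a thermocouple in the liquid.

Second, give each run fresh solution or a long cold hold, because associations dissolve slowly.

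Third, starting from 0.2 °C/min and 5 rad/s, confirm that the onset stays put over 1–30 rad/s.

Fourth, call the bend a pre-gel onset. It can come a few degrees before gelation, with clouding later still.

Fifth, find the gel point from isothermal sweeps, at the temperature where tan δ = G″/G′ is independent of frequency. Calculate n = 2δ/π there, with δ in radians. On a ramp, use the crossing of G′/cos(nπ/2) and G″/sin(nπ/2). If n is well above one half, the raw crossover can be several degrees too high.

Finally, provided gelation precedes clouding, plot [G″²/(G′T)]^(2/3) against 1/T, with T in kelvin. Fit only the last linear stretch between the gel and cloud points, since growing clusters alter the earlier slope. The line reaches zero at the reciprocal of the spinodal temperature. Compare that estimate with the local G″ minimum on a slow run, because fast heating can erase it.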